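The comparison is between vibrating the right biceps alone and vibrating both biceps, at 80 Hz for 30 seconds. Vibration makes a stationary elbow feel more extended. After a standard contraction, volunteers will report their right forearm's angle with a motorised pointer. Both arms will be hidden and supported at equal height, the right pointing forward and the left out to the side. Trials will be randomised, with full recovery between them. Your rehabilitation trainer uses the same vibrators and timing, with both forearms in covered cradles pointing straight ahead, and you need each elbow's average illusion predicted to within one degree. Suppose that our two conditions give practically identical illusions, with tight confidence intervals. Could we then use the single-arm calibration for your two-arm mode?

Identical illusions would tell us that left biceps vibration has no effect on the right elbow while the left arm points out to the side. That could be because the brain treats the elbows independently, or because this posture weakens an interaction that would otherwise be there.

We can first check whether the measurement itself might flatten a difference. Muscle history alters spindle sensitivity, but the standard contraction resets it, and randomisation with full recovery deals with adaptation. Matching one arm with the other would conceal an illusion common to both, but the motorised pointer gives us an external reference. Noise is no explanation either, provided the interval on the paired difference lies well within one degree.

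Posture is harder to dismiss. The brain uses the difference between signals from the two arms as well as each arm's own signal, particularly when the forearms are aligned in front of us, where the hands work together. With parallel forearms, vibrating one biceps signals both extension and a mismatch between the arms. Vibrating both removes that mismatch, so the illusion could change size even though the right spindles fire exactly as before. With one arm out to the side, the comparison may carry little weight, and both conditions would then agree. Since these illusions typically span several degrees, a modest interaction matters: a quarter of a six-degree illusion already exceeds our tolerance.

We would also have measured only the right elbow. Position sense can differ between dominant and non-dominant arms, so one-degree accuracy on the left would remain an assumption, though this is the smaller concern.

So we should not adopt the single-arm calibration on that result. We cannot say how large the interaction would be, but we can be fairly sure this layout risks missing it. We should run the comparison with both forearms straight ahead in the trainer's covered cradles, and measure each elbow in turn. Agreement within one degree there would justify the transfer.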